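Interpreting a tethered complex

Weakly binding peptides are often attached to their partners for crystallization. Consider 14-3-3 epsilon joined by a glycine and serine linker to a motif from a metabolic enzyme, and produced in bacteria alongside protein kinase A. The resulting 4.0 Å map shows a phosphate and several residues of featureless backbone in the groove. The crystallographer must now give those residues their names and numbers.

Copying a known complex is insufficient, because the kinase can apparently phosphorylate a linker serine preceding the motif's arginines, and that segment may bind backwards. In a map calculated without peptide, count residues along the tether from the conserved C-terminal tryptophan, considering symmetry mates too. Over n residues, alpha carbons span at most about 3.5 × n Å. A continuous path too short for the intended residue count implicates the linker. Refine each feasible candidate in both directions and compare omit density. Evidence for reversal is sparse, so check with a linker lacking serine and threonine, which is also the better design.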